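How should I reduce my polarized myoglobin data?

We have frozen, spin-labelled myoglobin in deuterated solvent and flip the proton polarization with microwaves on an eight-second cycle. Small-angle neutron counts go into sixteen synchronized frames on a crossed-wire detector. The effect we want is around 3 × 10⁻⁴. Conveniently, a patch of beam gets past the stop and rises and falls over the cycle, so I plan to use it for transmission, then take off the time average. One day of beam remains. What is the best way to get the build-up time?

Each frame records your scattering multiplied by the detector's sensitivity at that moment, and on crossed-wire detectors that sensitivity can repeat with the framing. The ripple can exceed your signal, survives removal of the time average, and spreads from bright patches along the wires into low Q.

So don't divide by your patch. For 3 mm of about 94% deuterated material, expect ΔT/T ≈ 0.1ΔP, with ΔP from NMR. A much larger swing, or a phase that steps between rows, points to the detector.

Spend your remaining day on matched solvent, aiming for comparable statistics. Keep the microwaves, trigger, frames and geometry unchanged. Leave the beamstop alone too, unless you can remeasure the protein.

Scale both datasets alike, form Z = I − ⟨I⟩ for each using its cycle mean, and fit Z(protein) − Z(solvent). This assumes the detector behaves the same both times.

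Cross-check by fitting the protein alone with a smooth Q- and time-dependent background, including incoherent scattering tied to the NMR polarization. Quote any disagreement as systematic error. Experience here comes from one detector, so your solvent run must establish the size.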